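A hasty reader would call a culture rich in pancreatic progenitor markers a success. Such cells can nevertheless produce very few insulin-making descendants, possibly because they have acquired a partly intestinal character. Only carrying the differentiation through shows what the culture is worth.

The same reader would call an Arabidopsis mutant repaired on seeing whole chromosomes early in meiosis. They can still shatter at the second division, probably because cohesion between sisters had concealed the breaks. Each judgement is passed before the decisive demand has been made.

**Worked case**

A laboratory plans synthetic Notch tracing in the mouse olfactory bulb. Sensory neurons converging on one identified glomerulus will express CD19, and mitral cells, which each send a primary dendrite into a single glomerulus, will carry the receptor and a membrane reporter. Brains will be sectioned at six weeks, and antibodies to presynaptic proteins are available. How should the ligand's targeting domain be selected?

The tempting criterion, enrichment at terminals, is another interim sign, and such signs pass candidates that the full task would fail. It corresponds to the progenitor markers and the unbroken chromosomes, while the full task is to activate partners alone. The match is incomplete, since following positive cells further would not expose the error. An inflated connection map is revealed by cells that ought to be negative.

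In Drosophila, presynaptically enriched neurexin fusions can label other glomeruli's neurons, probably at nonsynaptic contacts, whereas synaptobrevin and syndecan fusions can remain specific. Laboratories do not all agree, and neither outcome can be assumed in mice. Build those two first, and express each in the chosen sensory class. Follow the primary dendrite of every labelled mitral cell, counting those that end in another glomerulus. Accept a domain only if this count stays at the ligand-free background while the donor glomerulus's own mitral cells are labelled.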